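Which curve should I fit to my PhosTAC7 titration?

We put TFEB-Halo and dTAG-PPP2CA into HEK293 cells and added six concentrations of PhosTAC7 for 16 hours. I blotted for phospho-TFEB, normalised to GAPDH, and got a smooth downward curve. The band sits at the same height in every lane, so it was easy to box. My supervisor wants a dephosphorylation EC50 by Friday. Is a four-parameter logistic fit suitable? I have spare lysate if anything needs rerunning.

An EC50 fitted now could label the disappearance of TFEB as dephosphorylation. Chloroalkane Halo-dTAG bridges such as PhosTAC7 can deplete TFEB-Halo with increasing dose, and GAPDH cannot correct for that. Your stationary band is a warning, because fully dephosphorylated TFEB runs roughly 20 apparent kDa lower.

First, blot the spare lysate for total TFEB beside a lambda phosphatase reference. Plot the whole smear over GAPDH for abundance, then phospho-TFEB over total TFEB for phosphorylation.

Next, repeat the titration in lines with matched levels of active PPP2CA, inactive H118Q and dTAG alone. Fit a dephosphorylation curve only if the shift or falling ratio requires compound plus active enzyme. If all three lines just fade, report depletion.

In that case, change the tags before giving up on PPP2CA. It acts quickly on TFEB when the non-covalent compound BDPIC joins bromoTAG to dTAG. Try 100 nM for two hours with the same controls. PhosTAC7 reportedly works on other substrates through the PP2A scaffold subunit, so each target needs its own test.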